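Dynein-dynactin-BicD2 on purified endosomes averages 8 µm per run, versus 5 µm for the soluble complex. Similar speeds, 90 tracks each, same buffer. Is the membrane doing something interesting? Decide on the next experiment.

Probably not. My best bet is that endosomes carry several dynein complexes, so one holds on when another lets go. A bulky cargo also diffuses away slowly, letting even a single motor rebind. Either could give 8 versus 5 µm at similar speeds.

I'd next measure run length against motor number, with an inert cargo for comparison.

1. Recheck the existing tracks first. Use survival curves, censoring runs that reach a microtubule end or outlast the movie, and correct for bleaching, which favours bright endosomes. The difference exceeds sampling error, but should hold across preparations.
2. Use labelled dynein and count motors on each moving endosome from its initial intensity, calibrated against bleaching steps. Titrate dynein down, remembering that one complex can contain two dimers and endogenous dynein will be invisible.
3. Attach the same complex sparsely through BicD2 to passivated beads of endosome size. Run beads, endosomes and soluble complex side by side on long microtubules, aiming for 150 tracks each across three preparations.

If the dimmest endosomes fall to 5 µm, motor number explains it. If they stay high and single-complex beads match them, cargo size is enough. Only if endosomes beat beads at matched motor number would I pursue the membrane, using liposomes to separate lipid effects from endosomal proteins. If counting proves impractical, compare both cargoes at limiting dilution.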